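Add liposomes quickly when coating them with an oppositely charged polymer

Cationic liposomes come out smaller and more uniform when added rapidly to stirred anionic polymer. Rates from 5 to 50 µL/s give similar size and polydispersity index (PDI), so comparing only slow rates wrongly suggests that rate is irrelevant. Use 250 µL/s, which lowers both, though the size of the gain is uncertain. Expect well-coated particles to be about a third larger than uncoated ones, with PDI a little above 0.1.

One possible reason for the rate effect is that, during slow addition, early liposomes pick up negative polymer and bind later, still positive ones. Alternatively, faster injection may simply improve mixing.

1. Measure the size, PDI and zeta potential of the uncoated liposomes.
2. Prepare 2.5 mg/mL Eudragit S100 in 100 mM phosphate, pH 8, stirring at 1000 rpm on ice.
3. Add an equal volume of liposomes (5 mM lipid) at 250 µL/s, or 4 seconds per milliliter, and stir for 30 minutes. This order of addition is workable and keeps polymer in excess from the start.
4. Judge the result by size and PDI. Zeta potential confirms coating but misses the rate effect. Electron microscopy can reveal clusters even at low PDI.

If aggregation persists, keep stirring fast and dilute the liposomes, which clump visibly during coating when added at about 10 mM lipid. More stearylamine also helps, up to a 7:3:3 molar ratio of phospholipid, cholesterol and stearylamine.

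Then test both lower and higher polymer concentrations, because too little causes aggregation but more is not always better. S100 gives visible clumps at 0.25 mg/mL and improves results up to at least 2.5 mg/mL, but that starting point may be too high for other polymers. More chitosan can raise size or PDI, and more Eudragit E-100 can slightly raise size. This isn't a like-for-like comparison: those two trends apply to slow addition in other formulations, so procedure or lipid composition could explain the difference.

The rate effect holds at bench scale for DPPC, cholesterol and stearylamine liposomes containing glycocholate, coated with S100. Slow addition may still be fine when chitosan is added to liposomes, where rate can make no difference.

If you use a different polymer, liposome charge, volume ratio or scale, split one batch and coat in triplicate at 10 µL/s, at 250 µL/s and by one quick injection. Compare size and PDI with the uncoated values, and dismiss rate only if neither fast method helps.

By default, add dilute liposomes at 250 µL/s to vigorously stirred excess polymer.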